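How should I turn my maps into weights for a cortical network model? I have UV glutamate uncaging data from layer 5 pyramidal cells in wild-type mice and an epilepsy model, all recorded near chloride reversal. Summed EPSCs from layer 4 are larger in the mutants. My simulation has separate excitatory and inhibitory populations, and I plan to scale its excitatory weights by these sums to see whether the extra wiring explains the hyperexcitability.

Hold off on those weights, because weaker inhibition could produce the same maps. Uncaging also triggers fast-firing parvalbumin (PV) cells, which seem to prevent nearby excitatory neurons from spiking. Your clamp cannot undo that. The sums therefore already contain inhibition, which your simulation would count again.

Cross both genotypes to PV-Cre and inject Cre-dependent halorhodopsin 2–4 weeks before recording. Verify comparable expression across the grid. Map each cell with and without 593 nm illumination, starting 7 ms before each flash and ending 60 ms after, bright enough to abolish evoked PV spikes. Bath GABA-A blockade is no substitute, since it causes epileptiform activity.

Total the EPSCs with onsets at 3–25 ms, subtract spontaneous rate × mean amplitude × 22 ms, and derive weights from the silenced maps. If you divide by presynaptic spike counts, measure those under yellow light too.

A genotype gap that disappears with silencing points toward altered inhibition. Evidence for the bias is limited, so measure silenced-to-control ratios for each layer and genotype, and treat the weights as lower bounds.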